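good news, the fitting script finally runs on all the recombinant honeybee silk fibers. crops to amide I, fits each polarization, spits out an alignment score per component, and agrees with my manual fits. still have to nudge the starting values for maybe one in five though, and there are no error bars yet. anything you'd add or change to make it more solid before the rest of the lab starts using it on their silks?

I'd fix the nudging first, because it makes results depend on who runs the script. Fit all polarizations together with shared peak positions and widths, keep areas nonnegative, and bound centers to roughly 5 cm⁻¹ either side of their expected values. Then run 20 to 50 randomized starts with a fixed seed and keep the best. If equally good fits give different scores, flag those components as unresolved or merge them.

For error bars, resample the residuals and refit a few hundred times. That only captures fitting uncertainty, so use variation between fibers when comparing samples. Shift the baseline anchors too, since they can matter more than noise.

The main risk with other silks is the peak model. Honeybee silk is mostly coiled coil, whereas silkworm and spider dragline silks are rich in beta sheet, so give each its own settings file, including side chain bands near 1605 and 1615 cm⁻¹. Document the score's direction, because aligned alpha helices and beta strands give opposite amide I anisotropy.

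I'd also widen the crop to cover 1150 to 1750 cm⁻¹. Aligned alpha and 3₁ helices overlap in amide I with opposite anisotropy, so they may cancel in silks containing both. Score the helical bands near 1266, 1416 and 1241 cm⁻¹ too (the last includes beta sheet), and report helices as consistent with random only if these are also isotropic.

Have every run save its settings, script version, fit and residual plots, and the whole band intensity ratio as a check that needs no fitting. Before sharing, test synthetic spectra with known answers and an isotropic film, then let a labmate try it unaided. Keep today's awkward fibers as tests for future edits.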